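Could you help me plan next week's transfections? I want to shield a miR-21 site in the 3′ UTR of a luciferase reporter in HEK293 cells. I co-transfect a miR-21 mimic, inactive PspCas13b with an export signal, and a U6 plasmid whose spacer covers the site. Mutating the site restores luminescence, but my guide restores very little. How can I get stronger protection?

Most people would first shift the spacer or add more protein. Neither addresses the likely shortage: U6 guides stay largely nuclear, while shielding happens in the cytoplasm.

Keep your protein and spacer, and express the guide from the human U1 promoter so it is capped and exported. Start transcription on adenosine. Remove the entire snRNA body, including stem-loop 4 and the Sm re-import site. Follow the guide with the native downstream region and 3′ box.

Compare both cassettes against their own non-targeting controls. Protection from endogenous miRNAs remains untested, so check that separately.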